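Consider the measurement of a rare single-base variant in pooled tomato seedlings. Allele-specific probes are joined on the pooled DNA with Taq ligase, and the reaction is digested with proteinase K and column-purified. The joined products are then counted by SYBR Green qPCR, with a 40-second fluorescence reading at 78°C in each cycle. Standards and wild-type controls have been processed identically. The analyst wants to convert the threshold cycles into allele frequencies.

The ordinary standard curve is appropriate, and the reading can remain at 40 seconds. Long readings are a concern in real-time ligase chain reaction, where active ligase shares the tube with probes and appears to join them falsely even above their melting temperatures. Here the ligase was digested and removed before any fluorescence was collected, so the reading cannot add ligation products. Fit the standards to Ct = a + b × log10(frequency), calculate each pool's frequency as 10^((Ct − a)/b), and judge low values against the wild-type controls as usual.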